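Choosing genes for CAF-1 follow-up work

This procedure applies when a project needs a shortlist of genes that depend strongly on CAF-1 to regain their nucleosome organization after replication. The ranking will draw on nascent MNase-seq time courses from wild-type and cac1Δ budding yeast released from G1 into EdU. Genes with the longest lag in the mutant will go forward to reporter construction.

A rushed ranking could select genes whose apparent lag comes from label stress. On qualitative evidence, EdU that works in wild type may engage the checkpoint and severely impair S phase in cac1Δ, so the reporters could be built for the wrong genes.

1. Before sequencing, run labelled and unlabelled releases of each strain at the planned dose. This separates the effect of EdU from that of the deletion.
2. Record DNA content by flow cytometry and, if practical, Rad53 phosphorylation. Nucleosome maps alone cannot distinguish stress from poor assembly.
3. If both mutant cultures are equally delayed, check the stock and the arrest, since the deletion alone barely changes replication timing.
4. If EdU perturbs either strain, reduce exposure and repeat, or use heavy-to-light isotope labelling and CsCl separation. Change both strains together so that a difference in method cannot drive the ranking.
5. Collect the time courses with a label that leaves both strains replicating normally, and choose the reporter genes from those data.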